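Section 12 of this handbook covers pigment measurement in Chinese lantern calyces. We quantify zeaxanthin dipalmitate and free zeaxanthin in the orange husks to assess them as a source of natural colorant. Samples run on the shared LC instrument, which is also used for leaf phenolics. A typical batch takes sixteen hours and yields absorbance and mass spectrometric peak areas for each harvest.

Each peak records only the pigment still dissolved when the needle arrives. Cooling can remove roughly a tenth of the diester signal per hour despite MTBE, probably by crystallization.

1. Extract about 80 mg of fresh tissue per mL of 2:1 ethanol:hexane to avoid saturation. Include 0.1–0.2% butylated hydroxytoluene, because it limits oxidation without cooling.
2. Partition with water and hexane, then re-extract with hexane to collect remaining pigment. Dry under nitrogen and store at −20 °C.
3. Immediately before running, add 0.3 mL of MTBE and then 0.6 mL of ethanol per 50 mg of tissue, and filter. Skimping on MTBE lowers the signal.
4. **Set the tray to 20 °C.** This matters most, and the phenolics method may have left it at 10 °C.
5. Inject the richest extract hourly for sixteen hours, since stability may vary with matrix. Regress area on time and calculate percent hourly drift as 100 × slope / intercept.
6. If only the diester falls, warm, mix, and reinject. Recovery suggests precipitation, so dilute and retest.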